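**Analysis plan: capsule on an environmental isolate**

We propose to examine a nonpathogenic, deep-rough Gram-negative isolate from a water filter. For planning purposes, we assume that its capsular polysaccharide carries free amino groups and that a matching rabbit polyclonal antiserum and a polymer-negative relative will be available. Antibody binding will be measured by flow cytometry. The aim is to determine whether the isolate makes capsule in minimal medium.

Most people would begin with live cells, to keep formaldehyde away from the amino groups. In deep-rough Shigella sonnei 53G ΔgalU, whose capsule also bears such groups, that choice gives weak and variable staining, while cells fixed beforehand bind polyclonal Phase I antiserum strongly and specifically. Fixing afterward does not repair the loss. The benefit is unproven in our isolate, so we will adopt early fixation as our starting method and check it with controls.

1. We will grow the isolate and its polymer-negative relative to OD600 0.5 and collect the cells.
2. Without washing them, we will dilute them to 2 × 10^7 CFU/mL in 0.5% formalin in PBS and agitate overnight at room temperature. This ordering is the essential part of the plan.
3. We will wash the cells and incubate them for one hour at 4°C with capsule antiserum, unrelated antiserum or buffer. Titration will begin at 1:5000, the dilution used for the Shigella serum.
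4. After washing in PBS with 1% BSA, we will add fluorescent secondary antibody for one hour on ice.
5. We will wash again, post-fix in 4% formalin in PBS for 20 minutes on ice, and acquire the samples.
6. The outcome will be mean fluorescence minus the mean of the corresponding secondary-only tube.

We will accept binding as specific if the polymer-negative relative and the unrelated antiserum both remain at background. Because fixation might admit antibody to polymer in the periplasm, we will describe the signal as surface capsule only if fixed cells exclude an antibody against a periplasmic protein while permeabilized cells bind it.

No culture will be scored as lacking capsule on the strength of a dim live sample. The primary analysis will use cells fixed before their first wash.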